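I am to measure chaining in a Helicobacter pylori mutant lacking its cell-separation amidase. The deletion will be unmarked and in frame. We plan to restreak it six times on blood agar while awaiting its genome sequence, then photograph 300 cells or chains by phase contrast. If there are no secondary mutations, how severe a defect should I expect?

The usual objection would be disruption of downstream genes, but the unmarked, in-frame design makes that unlikely.

I am less comfortable with all the growth between making the defect and measuring it. Impaired cells can adapt as they are propagated, so a late measurement may include some recovery. Here six restreaks provide the opportunity, and I might see modest chains and underrate the enzyme.

In Campylobacter jejuni, an amidase mutant can lose much of its growth and chaining defect within about five passages, with no suppressor detectable by sequencing. The cause is unknown, and for Helicobacter this is only a suspicion, so I need a direct comparison.

I will freeze several independent mutants at isolation and photograph them immediately. After taking them and the parent through all six restreaks, I will compare early and late stocks with minimal regrowth, watching for loss of the longest chains. If they differ, I will report both with passage numbers and take the earliest as my best estimate of severity.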